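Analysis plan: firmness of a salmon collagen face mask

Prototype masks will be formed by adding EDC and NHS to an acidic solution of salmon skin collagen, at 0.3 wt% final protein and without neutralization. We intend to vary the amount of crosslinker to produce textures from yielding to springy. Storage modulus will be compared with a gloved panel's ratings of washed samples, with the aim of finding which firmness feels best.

The conventional choice would be to scale a coupling mixture containing 0.5 or 1 mole of NHS per mole of EDC, but in tilapia skin collagen those proportions shrink the attainable stiffness range and make its steps irregular. Should salmon respond likewise, our panel could receive masks that feel much alike.

We will therefore begin at 0.1 mole per mole. Three pilot gels will be cast at each final EDC/NHS pairing of 22/2.2, 50/5 and 100/10 mM. After 24 hours we will measure them at 37 °C, requiring storage modulus to exceed loss modulus. The corresponding tilapia values, about 150, 800 and 1,500 Pa, serve as provisional benchmarks. That material is unstable at 10 mM EDC and gains little beyond 100 mM, so neither extreme is included.

Stable pilots near the benchmarks will go forward unchanged. Otherwise we will take doses from the salmon curve, re-examining ratio and protein content if it is too narrow. Panel ratings will be plotted against measured modulus, and the best-liked stable formulation will be selected.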